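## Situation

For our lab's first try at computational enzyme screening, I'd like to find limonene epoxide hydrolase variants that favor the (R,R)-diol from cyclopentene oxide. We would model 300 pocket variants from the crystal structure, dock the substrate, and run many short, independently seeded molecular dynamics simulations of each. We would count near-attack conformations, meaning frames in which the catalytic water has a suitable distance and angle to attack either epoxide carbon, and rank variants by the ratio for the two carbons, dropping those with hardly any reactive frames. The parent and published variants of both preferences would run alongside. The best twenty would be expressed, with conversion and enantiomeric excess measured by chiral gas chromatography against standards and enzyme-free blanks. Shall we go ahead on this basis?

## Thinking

This ranking compares attack at two carbons, so I need to know whether anything besides geometry favors one. With an unsymmetrical epoxide, electronic differences could overwhelm a count of well-aligned frames. Cyclopentene oxide, however, is meso. Its two carbons have identical intrinsic reactivity, and opening at one or the other gives the two enantiomeric diols. Any preference must come from the pocket, which is what is being modeled.

Could the count describe the wrong chemical step? Many epoxide hydrolases first form a covalent ester, which would make water's approach to the epoxide irrelevant. Limonene epoxide hydrolase is known to use direct attack by activated water in a single step, so the criterion fits.

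Mutations will also change binding, stability and overall rate. Those largely cancel in a ratio taken within one variant, and dropping variants with hardly any reactive frames removes the wildest ratios from tiny counts. Some chosen proteins may still fold badly or work slowly, but measured conversion will reveal that at the cost of a few of the twenty places.

Sampling is my most serious doubt, since short trajectories can remember their docked pose. Yet this substrate is small and nearly rigid, and many independent starts give it repeated chances to shift. If pose bias or the force field dominated anyway, the published variants of opposite preference should fail to separate. The plan already contains that test, and its answer arrives before anything is expressed.

At the bench, spontaneous hydrolysis would add racemic diol and make slow variants appear less selective. The enzyme-free blanks measure that contribution, while the standards establish which peak is (R,R). The final claim therefore rests on measured product, whatever the simulations get wrong.

I am fairly confident that the screen will enrich for the desired preference, though I would not expect frame ratios to predict exact enantiomeric excesses or the order of the best variants. Enrichment is all that choosing twenty from 300 requires. Yes, we should go ahead as proposed.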